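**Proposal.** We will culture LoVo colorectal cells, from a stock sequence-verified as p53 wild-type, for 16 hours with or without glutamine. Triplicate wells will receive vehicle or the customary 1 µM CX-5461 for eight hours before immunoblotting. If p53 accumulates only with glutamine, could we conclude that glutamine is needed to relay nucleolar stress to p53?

**Review.** Most readers will first ask whether p53 is mutated, but your sequenced stock disposes of that. My concern is that a single concentration, established under one condition, is to judge what cells can do under another. A capable system gives almost no signal below its threshold, so a shift in sensitivity reads as a difference in kind. In malaria parasites, for instance, a drug dose that lets detergent release one cytosolic protein can leave another behind, making it seem enclosed in an organelle.

Your deprived cells could be misfiled like that second protein. You would describe a broken relay when no stress signal had been sent along it.

So the conclusion would not follow. Under glutamine deprivation, 1 µM CX-5461 can fail at the first step, lowering pre-rRNA. Synthesis of the relay proteins uL5 and uL18 continues, and the resistance remains unexplained. About 10 µM can recover both the pre-rRNA fall and the p53 rise. Please add 3 and 10 µM arms, and measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, normalised to each medium's vehicle. If neither readout changes, suspect the dose. Investigate the relay only if pre-rRNA drops while p53 stays flat.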